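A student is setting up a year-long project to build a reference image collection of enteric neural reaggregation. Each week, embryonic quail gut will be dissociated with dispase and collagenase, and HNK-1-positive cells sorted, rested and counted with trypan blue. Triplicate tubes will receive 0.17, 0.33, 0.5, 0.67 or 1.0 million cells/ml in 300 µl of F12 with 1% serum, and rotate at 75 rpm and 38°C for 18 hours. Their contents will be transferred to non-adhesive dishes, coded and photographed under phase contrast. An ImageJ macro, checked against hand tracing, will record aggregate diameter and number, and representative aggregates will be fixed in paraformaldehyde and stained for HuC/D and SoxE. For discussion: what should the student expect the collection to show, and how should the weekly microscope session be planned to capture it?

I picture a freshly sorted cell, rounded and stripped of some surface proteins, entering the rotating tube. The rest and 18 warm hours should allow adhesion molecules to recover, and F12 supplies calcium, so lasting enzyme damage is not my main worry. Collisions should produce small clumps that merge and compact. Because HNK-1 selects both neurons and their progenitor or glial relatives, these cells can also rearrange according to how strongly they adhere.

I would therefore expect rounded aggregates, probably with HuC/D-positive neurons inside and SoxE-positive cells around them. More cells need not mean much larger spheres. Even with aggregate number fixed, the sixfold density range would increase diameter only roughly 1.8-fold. Could crowding actually make them smaller, by sharing cells among many clusters that fuse poorly? Principles only allow that possibility. The answer comes from what has been measured in this system, where the evidence is still thin: diameter stays similar up to 0.5 million cells/ml, then falls at 0.67 and 1.0 million. I would therefore expect small, disproportionately numerous aggregates in those tubes.

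The planned checks would not reveal their omission. Hand tracing validates outlines only for objects that were resolved and selected, coding removes observer bias, and triplicates repeat the same cut-off. Losing the smallest objects could produce a reproducibly flat size curve.

I would set magnification and cut-off using the densest tubes, starting at 20×, and tile whole samples, aiming for at least 50 aggregates at the lowest density.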